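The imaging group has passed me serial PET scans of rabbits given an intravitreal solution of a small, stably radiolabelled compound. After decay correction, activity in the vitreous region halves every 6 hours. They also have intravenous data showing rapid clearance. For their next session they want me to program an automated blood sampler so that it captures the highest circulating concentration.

What does the scanner actually tell me? It shows label leaving a region, at k1 ≈ 0.12/h, without establishing when that label enters the circulation. If I equate the two, I'll crowd the vials into the first few hours. A comparably slow stage in between could push the maximum to 10 hours or later.

So I need two forecasts from the intravenous model. One takes vitreal outflow, k1·A, as its input. The other takes k2·B from a transit pool obeying dB/dt = k1·A − k2·B, with k2 at a third of, equal to and triple k1. I won't try to outline that pool on the images, because it has no established anatomical identity.

The evidence for it is thin and inconsistent, and some small molecules may peak within an hour. The sampler must test both forecasts, so I'll set 20 and 40 minutes, 1, 2 and 4 hours, every 3 hours from 6 to 18, then 24 and 36.

Afterward I'll freeze the imaging and intravenous rates, fit k2 to decay-corrected plasma activity, and check which forecast has the right shape.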